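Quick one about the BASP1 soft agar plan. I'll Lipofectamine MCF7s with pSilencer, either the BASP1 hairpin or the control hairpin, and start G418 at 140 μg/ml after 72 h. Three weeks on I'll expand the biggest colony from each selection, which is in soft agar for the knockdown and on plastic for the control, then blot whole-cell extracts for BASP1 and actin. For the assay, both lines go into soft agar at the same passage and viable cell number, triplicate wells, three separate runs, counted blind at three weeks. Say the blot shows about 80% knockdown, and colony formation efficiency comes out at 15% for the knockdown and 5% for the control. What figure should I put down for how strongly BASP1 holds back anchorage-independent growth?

I wouldn't put down any figure for BASP1. The threefold difference describes only these two clones.

You would pick the knockdown clone as the best grower in soft agar, the very trait you then measure, while the control never faced that test. MCF7 clones vary enough that this selection could give 15% versus 5% even if BASP1 did nothing. The blot confirms knockdown, but neither it nor repeated assays of the same clones can remove that bias.

Select both populations on plastic, pool many resistant colonies from each, and then compare them in agar. Include a second hairpin or a hairpin-resistant rescue to tie any remaining difference to BASP1.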